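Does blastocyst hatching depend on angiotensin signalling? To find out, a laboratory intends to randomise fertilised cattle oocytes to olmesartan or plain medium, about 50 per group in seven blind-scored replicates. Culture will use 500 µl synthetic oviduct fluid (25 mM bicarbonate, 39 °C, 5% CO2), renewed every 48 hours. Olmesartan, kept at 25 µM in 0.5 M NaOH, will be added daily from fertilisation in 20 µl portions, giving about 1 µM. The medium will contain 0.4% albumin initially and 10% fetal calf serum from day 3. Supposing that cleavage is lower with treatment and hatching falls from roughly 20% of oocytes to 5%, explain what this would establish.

The treated embryos receive both olmesartan and its solvent, so the first step is to size the solvent dose. Adding 20 µl of 0.5 M NaOH to 500 µl delivers 10 µmol of hydroxide, or about 19 mM. The drop contains only 12.5 µmol of bicarbonate. One addition can therefore convert most of it to carbonate, taking the pH to roughly 10. Albumin or 10% serum provides too little buffering to prevent this.

The incubator's CO2 will bring the pH down, but uptake into a still drop probably takes tens of minutes to hours, and longer under oil. Recovery is also incomplete, because the added base remains as sodium bicarbonate. Its concentration reaches roughly 43 mM after one dose and 60 mM after the second, leaving the pH about 0.2 and 0.4 units above the control. Osmolality rises by roughly 25 mOsm/kg per dose. Renewal resets the medium, but the next addition repeats the shock. Early embryos are sensitive to shifts of a few tenths of a pH unit, so this is ample to explain the supposed losses and could kill them outright.

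A second difficulty is that treatment starts at fertilisation and hatching is expressed per oocyte. Fewer cleaving embryos will yield fewer hatched blastocysts even if hatching itself is unaffected. With cleavage already reduced, part or all of the fall could reflect earlier damage.

The result would establish only that adding this alkaline preparation impairs development. The likeliest cause is the NaOH, and no dependence on angiotensin signalling could be inferred. The experiment needs a concentrated stock, such as 10 mM in DMSO diluted to 1 µM in pre-equilibrated medium, with a matched 0.01% vehicle control and checks of pH and osmolality. To test hatching specifically, blastocysts should be randomised once formed and hatching scored per blastocyst.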